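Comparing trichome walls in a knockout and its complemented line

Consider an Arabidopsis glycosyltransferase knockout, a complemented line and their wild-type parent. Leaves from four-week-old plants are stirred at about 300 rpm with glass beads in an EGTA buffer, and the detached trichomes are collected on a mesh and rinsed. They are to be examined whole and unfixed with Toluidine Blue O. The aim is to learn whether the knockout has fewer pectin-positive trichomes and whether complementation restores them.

The important detail is that these trichomes were released by gentle stirring. Such cells mostly remain transparent or faint after the five minutes that suffice for vortexed material, but become pink-purple in about an hour. Vortexing probably opens routes for the dye by injuring cells, though the mechanism has not been demonstrated. A brief stain can miss most positive trichomes and make a difference in fragility look like a difference in pectin.

1. Keep the agitation method, speed and duration identical for all three lines.
2. Add 20 µL of rinsed suspension to 20 µL of 0.02% (w/v) aqueous dye, giving 0.01%. Treat some vortexed trichomes alongside as a positive control.
3. Close the tubes and incubate for 60 minutes at room temperature in darkness.
4. Before the main count, examine each line at 5, 30, 60 and 120 minutes, and adopt a single time at which none is still gaining stained cells. This precaution is worthwhile because the support for an hour is only qualitative.
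5. Mount in aqueous liquid and classify whole trichomes under brightfield as pink-purple, blue-green, mixed or faint/unstained. Disregard adhering clumps, which are probably leaf debris.
6. Express each class as its count divided by all trichomes examined. Do not discard unstained cells or score only fractured ends.
7. Where many cells are still pale, prolong the incubation before attributing this to the knockout or to extraction by EGTA.

Both even and speckled pink-purple staining indicate acidic pectin. An apparent loss in the knockout can be checked with Ruthenium Red, which is not visibly affected by the manner of release. An absence of blue-green does not rule out a little lignin, for which a permanganate-based stain is needed. Sucrose gradient purification reduces debris but will not make the cells stain faster.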